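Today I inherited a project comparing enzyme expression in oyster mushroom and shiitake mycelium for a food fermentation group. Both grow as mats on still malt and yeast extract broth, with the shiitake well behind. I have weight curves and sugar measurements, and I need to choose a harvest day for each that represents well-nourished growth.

My curves cannot settle this, because mycelium can keep gaining mass after free amino acids run out, even while sugar remains. I will sample broth from early growth onward, remove hyphae and protein, and divide its amino acid concentration by that of uninoculated broth. I will harvest both fungi at similar fractions, about half or more, and verify every dish. That cutoff is unproven, so I will check younger mats too. These fungi need their own calibration, and if another nutrient runs out first, I will track that one.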